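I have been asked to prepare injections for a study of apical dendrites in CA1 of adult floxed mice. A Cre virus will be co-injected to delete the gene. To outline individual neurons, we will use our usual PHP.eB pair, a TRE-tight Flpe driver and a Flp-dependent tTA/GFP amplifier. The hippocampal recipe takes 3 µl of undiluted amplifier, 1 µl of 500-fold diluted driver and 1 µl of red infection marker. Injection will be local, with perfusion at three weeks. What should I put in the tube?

Isolated green neurons arise when Flpe from the driver switches on the amplifier in a small share of infected cells. In CA1, the driver dose sets that share.

I would worry about borrowing this recipe if we were changing region. Purkinje cells, for instance, reach similar sparseness at about 1:30, with 30–300 times more driver than CA1 takes. For such a move I would compare driver doses against an infection marker before committing animals.

But these injections go into adult CA1, with the same capsid, driver and survival time as usual. The added Cre does not operate the labelling switch, since Cre acts on lox sites and the amplifier responds to Flp.

Our 1 µl of 500-fold diluted driver is 0.002 µl of stock. Against 3 µl of amplifier, that makes 1:1,500, within the 1:10,000–1:1,000 range that labels up to about a tenth of infected CA1 cells. I will count green against red as a routine check. I am keeping the usual 1:1,500 mixture and co-injecting the Cre virus as planned.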